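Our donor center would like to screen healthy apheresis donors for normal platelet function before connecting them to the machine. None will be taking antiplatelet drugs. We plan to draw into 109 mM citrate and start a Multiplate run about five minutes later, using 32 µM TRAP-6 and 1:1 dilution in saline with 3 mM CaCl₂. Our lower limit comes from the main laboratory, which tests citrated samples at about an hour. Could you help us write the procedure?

In citrated blood, the diluent that gives more TRAP aggregation changes as the sample ages. Plain saline beats calcium by about 20 units at five minutes, whereas calcium beats saline by about 20 from 30 minutes onward. Your early calcium readings would be around 30% below their 30-minute values, so the laboratory's limit could exclude normal donors.

I would work through the options in this order.

1. See whether you can use hirudin tubes. With plain saline they give the highest responses and fall only about 10% at five minutes. Establish a hirudin range at your chosen timing, since citrate limits do not transfer. Take the donor's platelet count from EDTA, as clumping is roughly ten times greater in hirudin.

2. If citrate is required, draw at check-in and test 30 to 120 minutes later. Dilute 1:1 in 154 mM NaCl with 3 mM CaCl₂ and add 32 µM TRAP-6. Matching the laboratory's hour and procedure is the simplest way to keep its limit. There is no firm basis for a shorter wait of 10 or 20 minutes.

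3. If donors cannot wait, run citrate at five minutes in plain 154 mM NaCl, and derive a separate range from healthy donors tested that way. The response will be larger, though still about 15% below hirudin. Whether it is better at identifying poor platelet function remains an open question.

4. Verify that third option before using it, as a handling difference in the first run may be contributing. Divide one citrate tube from each of five or six donors. Test both diluents, equally warmed, with TRAP at five and 30 minutes, and alternate the channels between donors. Stay with calcium if it is higher at both times. If saline leads only early, reserve it for runs that cannot wait.

For a chairside screen, order hirudin tubes and build their range. Until that is ready, draw citrate an hour ahead and keep the calcium.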